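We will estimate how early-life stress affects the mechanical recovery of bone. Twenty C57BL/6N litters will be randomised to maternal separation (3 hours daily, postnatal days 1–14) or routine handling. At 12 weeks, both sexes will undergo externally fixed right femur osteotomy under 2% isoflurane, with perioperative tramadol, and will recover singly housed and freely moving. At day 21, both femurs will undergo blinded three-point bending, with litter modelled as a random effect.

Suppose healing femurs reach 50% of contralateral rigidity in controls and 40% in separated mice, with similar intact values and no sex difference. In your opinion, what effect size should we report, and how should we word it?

If I picture a separated pup, I lose warmth, milk and grooming for three hours, then return to a mother whose behaviour may also have changed. Any lasting effect could come from that whole experience, so I would name maternal separation as the treatment. Could it simply leave me with a smaller skeleton, distorting the ratio? Similar intact rigidities make that unlikely: the difference lies in the healing femur.

At 12 weeks I wake from surgery sore, alone and carrying a fixator. If my early life makes me guard the leg or move less, my callus receives different loading. That could contribute appreciably, but it would be one route by which randomised separation affects recovery. Controls face the same surgery, tramadol and isolation, so the comparison holds under those conditions, although it cannot establish a defect intrinsic to bone cells.

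As the callus at day 21, I am probably bridged and still mineralising and remodelling, which is the state of interest. After dissection, I could dry out or be damaged as the fixator comes off. Minutes on the bench will not erase my mineralised structure, though, and handling would have to cost the separated group an extra fifth of its rigidity to create this result. That is unlikely with moist specimens treated alike.

I would therefore report a 10 percentage point deficit, equivalent to a 20% relative reduction, with the confidence interval from the litter-adjusted model. My wording would be: "Maternal separation reduced recovery of femoral bending rigidity at 21 days after osteotomy, from 50% to 40% of the contralateral value (difference −10 percentage points, 95% CI [lower, upper]; relative reduction 20%). Intact rigidity was similar between groups, and no sex difference was detected." I would keep the time point in the claim, since these mice may later catch up.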